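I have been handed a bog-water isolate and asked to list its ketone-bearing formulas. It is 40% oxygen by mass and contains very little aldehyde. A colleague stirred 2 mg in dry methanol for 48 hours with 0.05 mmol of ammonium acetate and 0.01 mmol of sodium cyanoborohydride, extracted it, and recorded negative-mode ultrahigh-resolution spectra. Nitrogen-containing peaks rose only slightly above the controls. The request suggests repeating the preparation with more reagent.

A ketone shows up in these spectra only after it has become an amine, so a faint response can simply mean that little reacted. Before adding reagent, I should remember when that backfires. Natural organic matter can label best at about 10 equivalents of ammonium and 2 of hydride per oxygen, and only about half as well at five times that. The evidence is narrow, but I would be wary of increasing an already large excess.

What did this sample get? Its oxygen is 2 × 0.40 / 16 = 0.05 mmol, so the dose was 1 equivalent of ammonium and 0.2 of hydride. That is a tenth of the normal starting amount, and there is no large excess to worry about. The suggestion is right, and I will add more.

1. I will dissolve 2 mg in 1 mL of anhydrous methanol under argon, without molecular sieves, and set up replicate reagent-free controls.
2. I will add 0.5 mmol of ammonium acetate, wait 30 minutes, add 0.1 mmol of cyanoborohydride, and stir for 48 hours at room temperature.
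3. I will evaporate the solvent and redissolve at pH 2 in the fume hood, since hydrogen cyanide can evolve. Solid-phase extraction and negative-mode measurement follow.
4. I will check that nitrogen-containing signal and extracted nitrogen have risen, and that nearly all new formulas contain nitrogen.
5. I will search for gains of 1.0316 Da per ketone, up to three, accepting products whose product-to-precursor ratio exceeds the control ratio times a threshold. Starting near 1.5, I will raise that threshold until control-versus-control detections are below 1% of treated-versus-control detections.

My list will be an approximate lower bound, because a surviving precursor peak can hold both unreacted ketones and ketone-free isomers.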